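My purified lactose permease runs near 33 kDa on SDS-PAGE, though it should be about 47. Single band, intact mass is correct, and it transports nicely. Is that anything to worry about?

No, that's normal. Lactose permease is well known for running at about 33 kDa. Very hydrophobic membrane proteins bind SDS differently from the soluble markers and don't fully unfold, so they often migrate faster than their mass predicts. Your correct intact mass rules out truncation, and the single band and good transport say the prep is sound, so carry on.

The apparent size can shift a little with acrylamide percentage, so keep an aliquot of this batch as a reference for future gels. Avoid boiling your samples, which makes the permease aggregate; 10 to 15 minutes in loading buffer at room temperature or 37 °C is enough.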